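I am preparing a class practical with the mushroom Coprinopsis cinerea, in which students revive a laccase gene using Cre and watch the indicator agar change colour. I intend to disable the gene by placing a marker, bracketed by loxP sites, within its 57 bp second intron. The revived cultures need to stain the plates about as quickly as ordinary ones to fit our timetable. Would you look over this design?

Cre always leaves one loxP behind, and in an intron this small it can seriously reduce gene function despite intact splice signals. Your revived cultures might stain late and faintly. Target a point about 7 bp upstream of a well-supported start codon instead, where the marker can still disable the gene but the leftover site may be nearly harmless. Remove no native bases, minimise linker and introduce no extra start codon. Findings are sparse and vary among labs, so before class, check staining speed and intensity in several PCR-verified excisants against wild type and the disabled parent.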